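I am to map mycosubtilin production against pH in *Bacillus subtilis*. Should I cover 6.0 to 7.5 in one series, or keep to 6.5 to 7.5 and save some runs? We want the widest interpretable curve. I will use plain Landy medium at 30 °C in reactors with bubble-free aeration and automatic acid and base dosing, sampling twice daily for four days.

Losing product in foam is the obvious fear, but bubble-free aeration deals with it. What makes me pause is that a wider range often means another concentrated buffer, and anything so plentiful can influence what it should merely steady. In neurons deprived of chloride, abundant HEPES can leave vesicles incompletely acidified, probably by absorbing a limited supply of protons.

In flasks, I would be tempted by MES at the low end. At 100 mM it can cut mycosubtilin about sixfold relative to MOPS, making acidity look harmful, so there I would use MOPS alone.

But that requires MES in the broth, and these reactors hold pH by titration, with neither buffer. I will run the full range and compare titres directly, keeping the four-day schedule to locate each peak.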